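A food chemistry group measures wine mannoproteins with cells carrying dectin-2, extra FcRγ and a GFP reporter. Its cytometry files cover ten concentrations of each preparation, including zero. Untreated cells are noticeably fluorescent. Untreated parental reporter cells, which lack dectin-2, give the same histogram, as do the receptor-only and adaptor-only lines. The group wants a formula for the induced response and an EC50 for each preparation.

Taking half of the raw maximum as the midpoint would underestimate the EC50, because part of that maximum is present before any mannoprotein is added. The proper correction follows from the sources of the light.

Write mean fluorescence at dose D as

F(D) = B + R(D + S).

Here B combines autofluorescence and basal reporter expression, R is output driven by dectin-2, and S represents ligand supplied by the culture.

When extra adaptor makes a lectin sensitive to cellular or serum glycans, R(S) can be large. Engineered cells then outshine their parent without added ligand, and the untreated well is already stimulated. That pattern calls for about 48 hours in a competing sugar, compared with a control sugar.

In these files, however, the parental cells are equally bright. They lack dectin-2, so they measure B alone. Since F(0) = B, R(S) is negligible, and there is no receptor-dependent baseline for mannose to remove. The expression reduces to

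R(D) = F(D) − F(0).

Ordinary background subtraction is thus correct, and the analysis runs as follows.

1. Gate live single cells consistently, using files acquired at the same detector settings.
2. Calculate the arithmetic mean fluorescence of each well on a linear scale, because the contributions add on that scale.
3. Average the untreated wells from the same run and subtract that value from each well.
4. Describe the saturating response by R(D) = Rmax × Dⁿ/(Kⁿ + Dⁿ), and fit the plateau Rmax, the slope coefficient n and the midpoint K.
5. Substitute D = K to obtain R = Rmax/2. The fitted K is therefore the EC50.
6. Inspect the residuals and confirm that the highest doses approach a plateau, since K is otherwise poorly constrained. Estimate uncertainty from independent runs.

Report each preparation's EC50 and maximum induced response, and describe the starting fluorescence as background of the host reporter line.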